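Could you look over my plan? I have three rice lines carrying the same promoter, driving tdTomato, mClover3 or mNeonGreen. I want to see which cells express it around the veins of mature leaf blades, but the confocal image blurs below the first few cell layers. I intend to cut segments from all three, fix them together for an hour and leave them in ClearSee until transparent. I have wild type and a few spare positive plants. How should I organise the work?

A fluorescent protein's survival in cleared rice blades depends on its identity and its fixation. Your shared hour could leave transparent leaves whose expressing cells look negative, so separate the lines.

Fix tdTomato for 1.5 hours. For mClover3, first scrape the wet adaxial surface two or three times with a razor, then fix for three hours. You need both changes. Image mNeonGreen alive, scraped and mounted in PBS with that face towards the objective, because even scraping or overnight fixation fails to preserve it adequately through clearing.

Fix 5 mm pieces at room temperature in fresh 4% formaldehyde with 0.1% Silwet L-77, under vacuum throughout. Cycle the vacuum five times initially, then every 15 minutes, even if the pieces sink. Give two one-minute PBS washes and clear for up to four weeks, renewing the ClearSee every one to three days.

These timings rest on limited qualitative evidence, so use your spare plants first. Compare live scraped, freshly fixed and cleared pieces of one leaf at matched settings and depth, with wild type for background. If bright shallow cells fade, revisit scraping and fixation.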